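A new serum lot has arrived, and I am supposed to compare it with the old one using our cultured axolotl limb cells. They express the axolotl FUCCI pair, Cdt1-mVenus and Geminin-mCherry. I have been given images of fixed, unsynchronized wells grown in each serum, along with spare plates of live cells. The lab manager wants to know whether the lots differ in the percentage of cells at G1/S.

The obvious move is to threshold both channels and call the overlap G1/S. But this reporter also overlaps at G2/M, when mVenus comes back, so a serum that lengthened late G2 could appear to put more cells at the start of S phase.

Not every lab gets the same pattern. I will check ours by imaging a spare plate through a full cycle, estimating the timing as I go.

If both windows appear, I will keep EdU in the medium for longer than G2 plus M and fix immediately, before labeled daughters can reach G1/S. A short exposure would miss cells that had already finished replicating. With mitoses tallied separately, double-positive nuclei lacking EdU count as G1/S, and those containing it count as G2/M. Each well's G1/S percentage is its double-positive percentage times the EdU-negative share.

Each serum needs its own controls. Most mCherry-only cells should be labeled. I will add time if mitoses are unlabeled and subtract time if many mVenus-only cells are labeled. Any claim about faster growth will need counts over several days.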